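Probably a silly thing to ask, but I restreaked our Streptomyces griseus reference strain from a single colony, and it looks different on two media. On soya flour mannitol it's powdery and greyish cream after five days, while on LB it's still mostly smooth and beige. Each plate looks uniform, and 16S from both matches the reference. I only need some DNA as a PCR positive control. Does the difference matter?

No, that's normal for S. griseus. Soya flour mannitol encourages aerial hyphae and spores, giving the powdery surface, while growth on LB often stays smooth and vegetative. With uniform plates and matching 16S, you can use either.

If you have DNA left from the 16S check, that will do as your control. Otherwise:

1. Suspend a little growth from the LB plate in TE, since young mycelium lyses more easily than spores.
2. Bead beat it, or give it 30 to 60 minutes with lysozyme at 37 °C, then use your usual genomic DNA kit.
3. Use about 1 to 10 ng per PCR, adding 3 to 5% DMSO if amplification is weak, as the DNA is GC rich.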